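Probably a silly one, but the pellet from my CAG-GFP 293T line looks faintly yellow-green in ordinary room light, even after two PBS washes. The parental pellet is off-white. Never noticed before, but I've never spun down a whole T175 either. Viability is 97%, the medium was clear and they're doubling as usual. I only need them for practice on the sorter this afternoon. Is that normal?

Yes, that's normal. CAG drives very strong expression in 293T cells, and GFP absorbs enough of the blue in room light to look yellow-green by eye. A whole T175 simply packs enough of it together for you to notice.

For this afternoon, resuspend at about 5 million cells per mL in PBS with 2% FBS and 1 to 2 mM EDTA, strain just before sorting, and keep them on ice. They'll be very bright, so expect to lower the GFP detector voltage to keep them on scale. Take some parental cells as your negative, and mix some with the green ones so you have two populations to sort and can check purity afterward.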